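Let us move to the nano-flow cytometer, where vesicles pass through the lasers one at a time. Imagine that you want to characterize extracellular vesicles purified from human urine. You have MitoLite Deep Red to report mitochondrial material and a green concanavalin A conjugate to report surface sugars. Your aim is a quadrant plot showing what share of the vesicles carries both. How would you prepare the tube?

Most of you would pipette in both dyes at once, since they have different targets. But in nanoparticle tracking analysis of vesicles from JAr cells or bovine follicular fluid, doing so wipes out most or all of the MitoLite signal, and the double positives disappear with it. Whether that carries over to urine vesicles on a cytometer is unsettled. If it does, your empty quadrant will look just like biology.

So begin with the order that works in tracking analysis. Incubate the vesicles with MitoLite alone, at room temperature in the dark. Then add concanavalin A, with no wash, and finish at two hours overall. An hour between additions is a sensible first guess. In tracking analysis, staggering the dyes preserves about two thirds or more of each one's positives.

For your cytometer, titrate each dye separately. Then divide one preparation into two single stains and a staggered double stain, matching doses, volumes and exposure times, and add a tube of both dyes without vesicles. Give MitoLite its head start, and compare each color with its single stain before you interpret that quadrant.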